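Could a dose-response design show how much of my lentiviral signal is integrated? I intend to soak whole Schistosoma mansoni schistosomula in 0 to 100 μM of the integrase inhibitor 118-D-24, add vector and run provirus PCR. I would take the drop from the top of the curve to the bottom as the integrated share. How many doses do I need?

Extra doses are unlikely to help. Even 100 μM produces no detectable drop in these larvae, so your calculation could give zero for a vector that does integrate in drug-free worms.

Spend the larvae on two matched groups, one given active, DNase-treated vector and the other given that stock after two hours at 65°C. Then sequence the vector–host boundaries, looking for integrase's signature, the last CA of the long terminal repeat immediately followed by host sequence. Skip the titration, and rest your claim on those junctions together with a signal that heating abolishes.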